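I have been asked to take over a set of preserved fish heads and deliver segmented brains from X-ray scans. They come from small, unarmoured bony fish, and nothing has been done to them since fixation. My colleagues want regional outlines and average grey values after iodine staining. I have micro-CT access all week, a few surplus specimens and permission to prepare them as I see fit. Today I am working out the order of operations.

The decision that matters most comes before the first bath. If I stain with the eyes whole, the lenses will concentrate iodine and cause beam hardening. I could then report a dim forebrain that is really a shadow between the eyes. Neither an unstained preview nor air and water references would save me. The evidence is sparse and gives no size for the bias, so I will also inspect the images myself.

First I collect baseline scans. Then I remove both lenses, keeping the specimens moist. This takes a little incision at the corneal margin, a cut through the suspensory ligament and accommodatory muscle, and a lift that puts no tension on the eye. I leave the cups where they are for the sake of the optic nerves. The braincase remains sealed, as the skin, nostrils, mouth and cut neck admit the stain.

Next I mix aqueous 1% iodine with 2% potassium iodide (w/v). For fish near 9 cm, I allow 50 mL each, fresh every day, with stirring at room temperature. The usual four days assumes perfusion with glutaraldehyde and paraformaldehyde, so my surplus heads must set the real duration.

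Whenever I renew the bath, I scan at unchanged settings, including air and water, and calculate HU = 1000 × (g − g_water)/(g_water − g_air) from each grey value g. After aligning to baseline, I search the orbits for streaks. Then I draw profiles across the olfactory bulbs, telencephalon, cerebellum and medulla, steering clear of ventricles.

I am waiting for the slowest region to show steep edges, a large mean difference from the surrounding cavity, and an interquartile range beyond its maximum. A sagging centre hints at understaining, although myelination can also shape it. Anterior parts may overstain meanwhile.

Finally, I report regional shrinkage as 100 × (initial width − final width)/initial width, and warn my colleagues that grey values may reflect stain penetration as well as tissue makeup.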